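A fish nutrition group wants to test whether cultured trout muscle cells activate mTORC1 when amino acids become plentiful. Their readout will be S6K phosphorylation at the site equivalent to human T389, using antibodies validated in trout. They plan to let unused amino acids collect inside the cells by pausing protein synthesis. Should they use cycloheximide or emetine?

Most people would reach for cycloheximide. Yet protein abundance reflects production minus destruction, and either drug stops production. Short-lived proteins therefore dwindle while amino acids collect, giving one readout two possible explanations.

Rapid loss of the mTORC1 inhibitor subunit NPRL2 is known for tagged, overexpressed protein in human cells. In trout it is only a risk, but any unstable inhibitor could confound the result.

So use neither drug. Start with 50 minutes of amino acid withdrawal and 10 minutes of resupply, adjusting for trout, and measure recovery as phosphorylated/total S6K against still-starved cells.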